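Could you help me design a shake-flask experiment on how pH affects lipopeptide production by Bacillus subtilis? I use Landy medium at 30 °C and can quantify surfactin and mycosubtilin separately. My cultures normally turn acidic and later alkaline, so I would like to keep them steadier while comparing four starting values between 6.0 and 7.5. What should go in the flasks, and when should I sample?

Your most important choice is to buffer the entire range with MOPS alone. MES looks right for the lower end and holds pH slightly better there, but at 100 mM it can reduce both products, mycosubtilin by something like a factor of six. Leave it out of blends too.

1. Make complete medium containing 100 mM MOPS. Bring portions to pH 6.0, 6.5, 7.0 and 7.5 at 30 °C, then sterilize by filtration. Run triplicates and an unbuffered control.

2. Collect samples for pH, biomass and both lipopeptides every 12 hours. Keep going for at least 72 hours, since surfactin can remain low for two days before rising, and mycosubtilin can drop once growth ends.

3. Inspect the actual pH profiles. Expect more acidification from 6.0, and move to a controlled reactor if you must hold that value.

4. Select the combination of pH and time that best balances titer, productivity per gram of cells and product ratio.

The MES warning rests on limited evidence. Should you want a second buffer, first compare it with MOPS at an identical starting pH.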